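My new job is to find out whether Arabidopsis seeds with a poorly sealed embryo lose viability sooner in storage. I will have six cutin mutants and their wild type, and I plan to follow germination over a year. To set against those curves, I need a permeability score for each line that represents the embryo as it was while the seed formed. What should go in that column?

The tempting shortcut is to germinate spare seed in darkness and rank the cotyledons by toluidine blue uptake. But that could scramble my predictor. Arabidopsis has at least one cutin-biosynthesis mutant whose seedlings leak although its expanded, immature embryos take up roughly as little dye as wild type. I would be relating longevity to a leak I had never seen in the seed.

So I need embryos from the plants that supply my storage lots. I'll tag flowers at anthesis and dissect when embryos are fully expanded but still immature. I must check stages by eye, because wild-type uptake declines from mid torpedo onward and a slow line could pass for a leaky one.

Undamaged embryos get one minute in 0.05% (w/v) toluidine blue and 0.4% (v/v) Tween-20, followed by five tap-water rinses. With wild type clear and ale1-4 blue, I'll score about 30 per line. Lines that leak only as seedlings get a longer stain on fresh embryos, next to wild type, in case I missed something mild. The embryo scores will go in the column.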